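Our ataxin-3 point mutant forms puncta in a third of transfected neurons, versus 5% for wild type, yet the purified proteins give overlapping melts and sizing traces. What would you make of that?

I'd suspect the mutation changes aggregation kinetics or cellular interactions, both of which melts and sizing of fresh protein can miss. First, though, exclude higher expression.

- Compare puncta in cells of matched brightness, scored blind, and confirm equal polyQ lengths. If the gap vanishes, use a weaker promoter.
- Incubate both freshly sized proteins at 37°C for several days with thioflavin T. A shorter lag for the mutant indicates faster intrinsic aggregation.
- Compare how much of each stays soluble after heating with and without 30% Ficoll. Crowding favors self-association and might expose a difference that dilute buffer hides.
- If those match, look at cellular handling by costaining for ubiquitin and p62 and comparing VCP binding and deubiquitinase activity.

FRAP will help distinguish dynamic assemblies from immobile aggregates. Repeat with a small tag too, since fluorescent fusions can encourage puncta.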